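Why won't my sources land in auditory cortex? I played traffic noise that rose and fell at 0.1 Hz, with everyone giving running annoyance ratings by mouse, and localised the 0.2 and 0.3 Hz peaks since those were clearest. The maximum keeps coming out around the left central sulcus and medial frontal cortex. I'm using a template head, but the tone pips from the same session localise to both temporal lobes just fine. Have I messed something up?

Probably not, since the pips localise properly. You're most likely localising the rating movements. Left central and medial frontal sources fit a right hand on the mouse, and moving up and down each cycle produces activity at 0.2 Hz, with asymmetries adding 0.3 Hz.

- Check mouse speed for the same peaks. Regressing it out may help, but can also remove auditory signal.
- Run a few people with right-hand, left-hand and no ratings. A motor source should switch sides, then fade. Keep only harmonics that persist without rating.
- For the main study, record EEG with hands still and eyes fixated, and collect ratings in separate blocks.

Use 0.1 Hz instead, with the high-pass near 0.01 Hz. First remove any brief responses to each loudness rise, since their repetition mimics an oscillation. Sound this slow may leave no reliable peak, so check that it exceeds neighbouring bins and is phase-locked across trials before localising. If listening alone gives little signal, add 40 Hz amplitude modulation and track how that response follows the slow cycle.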